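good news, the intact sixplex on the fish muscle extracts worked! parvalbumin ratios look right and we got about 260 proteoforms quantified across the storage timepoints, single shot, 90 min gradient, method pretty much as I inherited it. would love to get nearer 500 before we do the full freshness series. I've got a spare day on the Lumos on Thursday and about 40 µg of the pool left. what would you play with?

Nice result! I'd play first with spreading the sample out, because a few abundant muscle proteins are probably taking most of your MS2 time. If the Lumos has FAIMS, try three injections covering roughly −60/−50, −40/−30 and −20/0 V. Without it, split the precursor range into three m/z windows. Reaching 500 is more plausible across two or three runs than in one.

Before Thursday, check how many cysteine-containing identifications have all six reporters. Intact proteins release reporters poorly at sequencing energies, so a single stepped HCD scan such as 30/40/50 can leave most incomplete even when the ratios look right. If that's what you see, fix it first with a separate HCD scan near 80% alongside a 25% CID identification scan. You'll identify fewer but could quantify up to twice as many, though gaps will remain. If the same parvalbumins keep getting picked, select one charge state per precursor and set dynamic exclusion to about 60 seconds.

On the day, run the inherited method as a baseline, then the revised scan settings, the three FAIMS or window runs, and a 150 minute gradient stretched where your proteins elute. Repeat the winner overnight. At 1–2 µg per injection, you'll use less than half the pool, leaving enough for four to six offline fractions if the gains are small.

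Score each method on proteoforms with all six channels in repeat runs, and check that the parvalbumin ratios hold. For the freshness series, 400 that turn up every time will serve you better than 500 that come and go between sixplexes.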